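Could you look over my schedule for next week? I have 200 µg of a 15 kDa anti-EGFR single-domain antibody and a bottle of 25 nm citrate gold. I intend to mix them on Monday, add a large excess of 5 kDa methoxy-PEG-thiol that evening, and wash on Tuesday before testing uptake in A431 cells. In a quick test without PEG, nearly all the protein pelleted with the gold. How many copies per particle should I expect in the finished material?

You could end up with too few to detect. Your test preceded the overnight thiol treatment, which can dislodge adsorbed protein even from an unsaturated surface. Native cysteines are no guarantee, so add a day to install a sulfur-ended linker.

On Monday, combine 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate and antibody at 20:1 in HEPES-buffered saline, pH 8.6, and leave them overnight. On Tuesday, offer bare gold about 50 copies per particle for two hours, using fewer if it aggregates, then backfill overnight. Keep these incubations at 4 °C. Budget for half remaining, or about 25 copies.

On Wednesday, wash and measure the gold at 450 nm (1.1 × 10⁹ M⁻¹ cm⁻¹). Treat an aliquot with DTT, heat with SDS for 15 minutes at 95 °C, and spin. Quantify the supernatant by fluorescently stained SDS-PAGE against plain and PEGylated antibody, then divide protein moles by particle moles.

Experience varies between groups, so run your original recipe alongside as a check. Include PEG-only particles on the A431 cells to establish whether uptake depends on the antibody.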